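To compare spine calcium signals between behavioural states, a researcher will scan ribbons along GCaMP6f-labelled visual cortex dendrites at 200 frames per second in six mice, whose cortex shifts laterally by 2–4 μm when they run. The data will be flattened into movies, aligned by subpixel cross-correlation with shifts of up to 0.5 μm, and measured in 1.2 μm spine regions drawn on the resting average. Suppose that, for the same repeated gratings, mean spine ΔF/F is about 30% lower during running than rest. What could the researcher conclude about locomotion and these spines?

The researcher could not conclude that locomotion suppresses these spines. The 30% drop could arise entirely from spines moving out of their measurement regions.

Running shifts the cortex by 2–4 μm, but the alignment corrects at most 0.5 μm, leaving roughly 1.5–3.5 μm of displacement. That exceeds the whole width of a 1.2 μm region. Because the regions were drawn on the resting average, they fit the spines at rest, whereas during running they will often sample neuropil, the dendritic shaft or a neighbouring structure. Replacing a bright, responsive spine with dimmer background will usually lower the measured ΔF/F, especially if the baseline comes from rest.

This error occurs whenever the mouse runs, so repeating the gratings and averaging across six mice will not remove it. Fast scanning reduces blur within each frame but does not put the spine back in its region. A real decrease, no change or even an increase could lie underneath.

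The movies should be realigned with a search range comfortably above 4 μm, discarding frames in which a spine leaves the ribbon or the focal plane. The researcher should then confirm that the running and resting averages overlap, ideally using an activity-independent red label. If the ribbons were too narrow to retain the spines, wider ones must be recorded. Only a difference that survives these corrections can be attributed to behavioural state.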